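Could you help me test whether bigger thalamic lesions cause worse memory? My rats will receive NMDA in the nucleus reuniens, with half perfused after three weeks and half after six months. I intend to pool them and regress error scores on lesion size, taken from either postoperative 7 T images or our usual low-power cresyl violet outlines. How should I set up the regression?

Either predictor would distort your slope. Those outlines miss around half the damage, and more in long survivors, confounding size with survival time. Instead, sum the neuron-free areas on NeuN sections, multiply by the sampling interval, and regress errors on that volume plus survival group.

Reserve T2 imaging for identifying failed infusions at one hour. Successful ones show their largest bright patch then, while failures resemble nearly blank vehicle scans. The patch averages five times the lesion, too variably to rescale. Other groups report mixed results, so first compare scans and both stains in a few rats.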